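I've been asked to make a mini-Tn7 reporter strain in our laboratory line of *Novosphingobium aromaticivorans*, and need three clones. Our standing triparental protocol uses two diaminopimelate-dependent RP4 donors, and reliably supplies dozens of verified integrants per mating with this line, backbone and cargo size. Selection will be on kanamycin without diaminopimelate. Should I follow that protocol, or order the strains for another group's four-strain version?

Donor carry-over won't trouble me, since neither donor grows on those plates. What gives me pause is counting on a delivery system because it has all its parts, when actual yields can differ enormously between hosts. In wild-type *Rhodobacter sphaeroides*, this arrangement can give no colonies. An extra conjugal helper restores recovery there, for unknown reasons, and pre-expressed transposase improves it substantially.

But those measures answer a shortage of integrants, and I have no shortage. Our yield is established for this very line and vector, and dozens comfortably exceeds three. A helper might raise the count, but I would only throw the extra colonies away. I'll follow the standing protocol, streak out three colonies, confirm their glmS junctions by PCR and check reporter expression.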